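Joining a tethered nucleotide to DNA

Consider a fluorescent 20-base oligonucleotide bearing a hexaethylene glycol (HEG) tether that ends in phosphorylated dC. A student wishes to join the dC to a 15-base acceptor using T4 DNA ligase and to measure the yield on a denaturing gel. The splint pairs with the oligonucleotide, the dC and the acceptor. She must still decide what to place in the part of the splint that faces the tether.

Unpaired bases facing a tether must either fit within its reach or loop aside. HEG typically spans 0.79 times its extended length of 24.5 Å, or about 19 Å. Two stacked bases span nearly the same distance, so the student should use two thymidines. Adenines seem a natural way to continue the helix, but their stacking makes an overlong spacer stiff. At six bases, they can yield roughly fortyfold less product than thymidines. Looping is an inference without direct structural support, and she can check her choice by comparing splints with one, two and three thymidines.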